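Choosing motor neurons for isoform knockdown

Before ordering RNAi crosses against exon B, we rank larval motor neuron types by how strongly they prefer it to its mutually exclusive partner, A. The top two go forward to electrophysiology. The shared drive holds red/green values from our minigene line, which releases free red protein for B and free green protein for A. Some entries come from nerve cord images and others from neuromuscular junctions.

1. Rank soma and terminal entries separately, imaging any missing types. Terminals can exaggerate the dominant exon's lead, so pooling could select the wrong neurons.
2. Repeat with the fluorophores swapped, because the colors are detected unequally.
3. Rank again within each compartment using reporter B:A = sqrt(R1 × R2). R1 is red/green when B is red, and R2 is green/red when B is green, so detection efficiency cancels.
4. Check terminal shifts yourself, since evidence covers one gene. An exon-linked shift in B/A keeps its direction after swapping, whereas a color artifact reverses.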